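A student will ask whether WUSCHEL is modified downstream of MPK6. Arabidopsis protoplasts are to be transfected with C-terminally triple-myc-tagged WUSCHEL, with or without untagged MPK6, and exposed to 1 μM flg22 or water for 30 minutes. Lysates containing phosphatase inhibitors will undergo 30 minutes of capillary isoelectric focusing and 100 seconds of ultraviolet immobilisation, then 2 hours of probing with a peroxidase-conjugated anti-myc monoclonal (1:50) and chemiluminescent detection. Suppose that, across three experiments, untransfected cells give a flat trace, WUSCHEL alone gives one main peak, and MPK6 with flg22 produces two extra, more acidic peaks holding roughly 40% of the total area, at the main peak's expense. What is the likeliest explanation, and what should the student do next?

An acidic shift indicates a gain of negative charge or a loss of positive charge. Because the new peaks grow at the main peak's expense, they look like converted forms of the same protein, and flg22 activation of MPK6 supplies a natural route.

Antibody cross-reactivity would have to produce 40% of the signal from a protein invisible in untransfected cells and in cells expressing WUSCHEL alone. Added MPK6 carries no tag, and an induced cross-reacting protein would not explain the reciprocal loss of the main peak, so this is unlikely. Selective recognition is also a small concern, since the antibody binds a repeated terminal tag that lacks the Ser/Thr-Pro motif preferred by MPK6. Unequal detection might alter the percentage somewhat, but would not create new isoelectric points.

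Deamidation during handling can also generate acidic peaks, but identically processed WUSCHEL-only lysates should show them too.

The likeliest explanation is phosphorylation of WUSCHEL downstream of activated MPK6, plausibly giving singly and doubly phosphorylated forms, although peak number does not establish site number. The student should next split a stimulated lysate, remove or omit the inhibitors, and treat it with lambda phosphatase, alongside buffer-only and phosphatase-plus-inhibitor controls. The extra peaks should collapse into the main one. Comparing the MPK6-only and flg22-only samples, and adding kinase-dead MPK6, will establish what the shift requires. Alanine substitutions at candidate Ser/Thr-Pro sites or mass spectrometry can then locate the phosphates, while an assay with purified proteins can test whether MPK6 acts directly.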